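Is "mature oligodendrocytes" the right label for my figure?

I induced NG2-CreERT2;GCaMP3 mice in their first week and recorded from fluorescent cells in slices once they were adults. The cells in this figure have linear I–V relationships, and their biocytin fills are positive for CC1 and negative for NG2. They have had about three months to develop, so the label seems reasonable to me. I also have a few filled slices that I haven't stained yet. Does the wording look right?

I would write "differentiating (putatively premyelinating) oligodendrocytes, selected by live GCaMP3 fluorescence."

Three months is long enough for many labeled cells to make myelin, but you could only patch the ones you saw. In this line, the green signal weakens as oligodendrocytes mature, which leaves the earlier stages as the easy targets. Your stains and curves cannot rescue the label, because differentiating and myelinating cells share that profile. Your cells are most likely negative for myelin basic protein (MBP).

Use the spare slices to find out. Give them four nights in anti-MBP with 1% Triton, then follow each filled branch through confocal planes roughly 0.3 µm apart. Avoid scoring projections, where nearby myelin can look like part of your cell, and trust a negative only if myelin at that depth is stained. Any cell whose processes run into MBP+ sheaths can be called myelinating.

The dimming has only been described qualitatively, so also see whether anti-GFP reveals myelinating cells in fixed sections that native fluorescence misses. I wouldn't assume that it applies to tdTomato.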